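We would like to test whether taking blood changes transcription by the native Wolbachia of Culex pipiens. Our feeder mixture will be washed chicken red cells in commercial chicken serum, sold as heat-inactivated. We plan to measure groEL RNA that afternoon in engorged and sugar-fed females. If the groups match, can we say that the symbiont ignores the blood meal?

That result would describe only your heated mixture. Heating human plasma abolishes the six-hour rise in Wolbachia transcripts in Aedes albopictus, perhaps through loss of complement. Chicken serum in Culex could go either way, so test it.

Buy untreated serum and heat half yourself at 56°C for 30 minutes. Add the same washed cells to both portions, and feed them to one cohort beside a sugar group. Compare normalised groEL between the two meals. Unless the confidence interval excludes a difference you would care about, keep both meals and report each separately.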